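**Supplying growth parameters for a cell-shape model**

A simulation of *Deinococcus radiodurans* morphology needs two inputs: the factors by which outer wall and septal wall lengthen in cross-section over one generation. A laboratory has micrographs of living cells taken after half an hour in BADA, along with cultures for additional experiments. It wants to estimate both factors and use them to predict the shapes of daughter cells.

Setting each factor from local fluorescence would give the model an inert septum. In this species, such a pulse makes the peripheral wall green but leaves septa essentially unlabeled, although they grow. The remedy is to reveal septa with a membrane dye and follow how the labeled and unlabeled regions lengthen.

1. Label exponential cells at 30 °C with about 30 µM BADA. After 15 minutes, add 15 µM Nile Red, wait 15 more, and wash.
2. Image a portion at once. Establish that outer walls are fully green and septa show only red. Judge the channels individually, because the weaker red may not turn overlays yellow.
3. Grow the rest for one measured doubling, roughly 130 minutes in rich medium, and image a fresh portion. Repeated two-laser exposure can stop growth.
4. At each time, select about 40–50 newly separated, symmetric pairs without new ingrowth, using independent cultures.
5. Identify equivalent wall. Begin with one cell's green periphery and red-only septum. End with the green and red-only stretches around a daughter pair, whose surface now includes the old septum. Disregard the newly built septum.
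6. Fit ellipses to the membrane outlines. With semi-axes a and b, an arc has length ∫√(a²sin²t + b²cos²t) dt over its parametric angle t. Obtain green length by subtracting unlabeled arcs from the perimeter.
7. Test each region's change with a Mann–Whitney test, and divide its mean final length by its mean initial length. The green ratio is the peripheral factor, and the red-only ratio is the septum-derived factor. Expect both to exceed one.

The calculation holds only if BADA stays in place and stained cultures double normally. The labeling pattern has a narrow evidence base and no established cause, so step 2 is essential. Other probes and species need their own check against a membrane stain.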